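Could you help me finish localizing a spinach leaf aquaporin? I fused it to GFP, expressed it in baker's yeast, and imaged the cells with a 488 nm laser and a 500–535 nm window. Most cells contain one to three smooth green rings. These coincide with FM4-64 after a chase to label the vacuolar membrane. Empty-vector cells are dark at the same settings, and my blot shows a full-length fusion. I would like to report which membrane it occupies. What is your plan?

Go ahead with ordinary colocalization. Green rings need lifetime or spectral verification when they surround chloroplasts, whose own fluorescence can imitate a labeled envelope. Your protein comes from a leaf, but you imaged it in yeast, which has no chloroplasts.

Acquire the two channels sequentially, check singly labeled cells for bleed-through, and draw intensity profiles across the rings. If the peaks coincide in independent transformants, report that the fusion occupies the vacuolar membrane in yeast. Include the empty-vector image and the blot in your figure.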